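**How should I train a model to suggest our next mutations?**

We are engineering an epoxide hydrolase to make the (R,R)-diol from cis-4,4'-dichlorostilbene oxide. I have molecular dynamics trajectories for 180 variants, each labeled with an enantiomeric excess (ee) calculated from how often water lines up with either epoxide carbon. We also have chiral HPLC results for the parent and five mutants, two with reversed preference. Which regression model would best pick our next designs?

Most people would start by fitting a random forest to those labels, but their signs may be no better than coin flips. Both reacting carbons carry aryl rings, whose clashes and conjugation apparently decide the outcome near the transition state. Classical simulations never bring water that close, however long they run.

Rebuild the labels first, even if you can afford far fewer.

1. Cut a 300–350 atom active-site cluster with substrate and water. Set mechanistic protonation states, cap with hydrogens and fix selected boundary atoms.
2. Optimize the reactant and both ring-opening transition states with B3LYP-D3(BJ)/6-31G(d,p).
3. Add zero-point and SMD solvation corrections (dielectric constant 4) from that level to 6-311+G(2d,2p) single-point energies.
4. Label each variant with ΔΔE = E(S,S transition state) − E(R,R transition state). Then ee ≈ tanh(ΔΔE/2RT).

This approach has little validation, so require it to reproduce your six measured preferences before extending it. Expect errors of several kJ/mol. If you end up with too few labels for regression, choose designs directly by large positive gaps and accessible barriers.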